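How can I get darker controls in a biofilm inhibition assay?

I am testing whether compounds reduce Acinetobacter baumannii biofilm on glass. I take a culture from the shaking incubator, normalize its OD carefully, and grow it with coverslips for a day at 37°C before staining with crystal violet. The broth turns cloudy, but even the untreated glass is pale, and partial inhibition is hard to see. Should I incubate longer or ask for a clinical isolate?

The shaking incubator is what stands out in your description. Normalizing OD sets how much culture goes in, but it does not reset the state of the cells. A. baumannii from an unshaken starter lays down much more biofilm on glass by 24 hours. Quorum-sensing signals build up in static cultures and may prime attachment, though that link has not been tested directly.

Try this before either of your ideas:

1. Start a fresh colony in low-salt LB, made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl.
2. Leave it on a stationary shelf at 37°C for roughly 24 hours. This is the change that counts. Use a consistent vessel, fill volume and age, and state those and the static incubation in your methods.
3. Mix only when you collect it, measure OD600, and go straight to 0.05 in fresh low-salt LB. You need (0.05 × final volume) / measured OD of starter. Resist refreshing it on the shaker, as you could lose the effect.
4. Add 3 mL to each well of a 12-well plate, with compound or vehicle, and hold an 18 mm coverslip upright in each. Include uninoculated blanks and incubate for 24 hours at 37°C.
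5. Dry the glass, apply 0.04% crystal violet for 20 minutes, wash, dissolve the dye in 33% acetic acid and measure at 600 nm.

I can't promise a particular fold increase. Find yours by growing three or more independent starters under each condition, all equally old and diluted to the same OD. Subtract the blank from both means and divide static by shaken. Make sure the replicate spread is small compared with the inhibition you hope to see, and never compare your old treated samples with the new static controls.

A clinical isolate may actually give less biofilm than a reference strain, and neither resistance nor motility is a dependable guide. If you do switch, repeat the pilot.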